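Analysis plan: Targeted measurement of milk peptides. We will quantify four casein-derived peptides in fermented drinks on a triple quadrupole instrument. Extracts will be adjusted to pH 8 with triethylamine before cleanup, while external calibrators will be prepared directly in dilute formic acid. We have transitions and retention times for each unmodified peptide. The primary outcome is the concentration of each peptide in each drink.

Our transitions would miss any peptide altered by the base, biasing extracts low against the calibrators. Regardless of freshness or distillation, triethylamine can contain acetaldehyde, which adds 26.016 Da at N-termini. Switching to trimethylamine or tripropylamine would only change the possible addition to 12.000 or 40.031 Da.

We will therefore combine the triethylamine solution with n-propylamine, at 8 mol% of the triethylamine, and allow 20 minutes at room temperature before use.

We will also add adduct transitions. Each precursor will be raised by 26.016 divided by its charge, with y-ion products unchanged and b-ion products shifted. Peptide spiked with acetaldehyde will establish retention times, and a high-resolution run will confirm the composition.

Before analyzing drinks, we will process standards with no triethylamine, untreated triethylamine and pretreated triethylamine. Quantification will proceed once the pretreated standards show no detectable adduct.

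Little is known about yields at our millimolar base concentration, and cleanup may reverse some adduct. We will report the adduct signal we observe and will not apply an assumed correction factor.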